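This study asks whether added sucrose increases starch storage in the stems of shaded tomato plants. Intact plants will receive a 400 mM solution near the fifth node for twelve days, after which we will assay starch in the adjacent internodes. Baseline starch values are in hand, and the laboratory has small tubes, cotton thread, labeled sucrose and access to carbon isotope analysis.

Starch will be interpreted only after delivery is confirmed. We will not use stem wicks, because sugar at 300 mM or above can crystallize on cotton despite protection from drying. Underfeeding could then be mistaken for an inability to store sugar.

The full 400 mM (137 g/L) will instead enter through the rachis, or central stalk, of the fifth leaf. We will cut away all leaflets except the basal two, immediately place the cut tip in a filled 1.5 mL tube, and keep it submerged. We will remove another 0.5 cm after seven days, or sooner if the tube loses no more weight than an evaporation blank.

Experience with this route comes from one rose cultivar, so a tomato pilot comes first. About 3% of its sucrose will be ¹³C-labeled. On days four, eight and twelve, we will sample the fed internode and both neighbors and calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, where R is ¹³C:¹²C. Enrichment over water-fed plants will indicate delivery.

The primary comparison will be starch content against identically cut plants given mannitol at matching osmolarity, once its suitability in tomato has been checked.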